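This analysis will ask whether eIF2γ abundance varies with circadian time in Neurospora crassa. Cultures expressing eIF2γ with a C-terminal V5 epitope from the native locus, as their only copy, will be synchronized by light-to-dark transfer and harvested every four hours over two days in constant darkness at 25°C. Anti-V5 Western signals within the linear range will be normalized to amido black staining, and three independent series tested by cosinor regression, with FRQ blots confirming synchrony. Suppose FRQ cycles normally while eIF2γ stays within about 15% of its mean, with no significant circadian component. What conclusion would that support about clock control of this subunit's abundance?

This result would support the conclusion that the clock does not impose an appreciable rhythm on total eIF2γ abundance in constant darkness at 25°C. A very shallow oscillation could escape detection, so we will report the fitted amplitude and its confidence interval alongside the significance test.

Normal FRQ cycling shows that the cultures were synchronized and the oscillator was running, so a flat profile cannot be attributed to cultures drifting out of phase. Sampling every four hours covers about two cycles in each of three series, and linear detection with total protein normalization should readily reveal a substantial rhythm.

We considered whether the V5 tag could impair eIF2γ or shift eIF2α phosphorylation enough to make the strain unrepresentative. Because eIF2γ is essential and the tagged protein is the only copy, growing cultures with a normal clock argue against a serious defect. A subtler change in phosphorylation would matter here only if it erased an existing rhythm in eIF2γ abundance. That is unlikely with a short epitope, present at every time point, on a protein expressed from its native promoter. The tag therefore does not change our reading.

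The conclusion concerns the amount of this subunit and is compatible with rhythmic eIF2 activity. Any such rhythm would be better explained by regulation such as eIF2α phosphorylation than by changes in the supply of eIF2γ.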